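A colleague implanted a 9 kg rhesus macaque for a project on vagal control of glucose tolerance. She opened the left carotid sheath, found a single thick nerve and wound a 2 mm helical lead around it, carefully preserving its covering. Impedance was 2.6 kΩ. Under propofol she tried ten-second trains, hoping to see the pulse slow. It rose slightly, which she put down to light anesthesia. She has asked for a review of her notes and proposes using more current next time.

More current is the wrong remedy. The main omission is that she never located the sympathetic trunk. In rhesus macaques it usually travels beside the vagus and is sometimes fused with it, so preserving the covering may have put both inside the helix. That could explain the faster pulse and confound the metabolic results. Her impedance fits the expected 2.4 ± 1 kΩ at 1 kHz, but says nothing about which nerves are enclosed.

She should retest this animal and discuss revision with the veterinarian if the rise persists. For any placement, I recommend these steps.

1. Mobilize about 3 cm of nerve bluntly, using vessel loops.
2. Follow the sympathetic trunk through the entire exposure under magnification. Failure to find it suggests fusion.
3. Dissect a distinct trunk away. Where it merges, gently open the common adventitia or epineurium and part the nerves without damaging fascicles.
4. Place both contacts and then the anchor, verify that no coil contains the trunk, and measure impedance.
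5. Maintain propofol with spontaneous respiration. Apply biphasic pulses of 100 µs per phase at 30 Hz for 30 seconds, with at least 30 seconds of rest on either side. Slowing begins around 15 seconds, later than her trains ended.
6. Work up from 0.2 mA, repeating trains and calculating 100 × (rate − baseline) / baseline. Accept a consistent respiratory fall greater than 20%, usually reached at 0.8–1.2 mA. Breathing often roughly halves, while the pulse drops only a few percent.
7. If the pulse climbs, search for enclosed sympathetic tissue, reseat and test again before closing.
8. From about two weeks, test awake with 10-second trains and nasal capnography. Reduced expired carbon dioxide, around 0.5–1 mA, is more dependable than rate. Stop if the animal shows discomfort.

These expectations rest on little evidence, particularly the cardiac warning, so she should compare responses before and after any reseating. Even a clean separation leaves whatever sympathetic fibers run within the vagus.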